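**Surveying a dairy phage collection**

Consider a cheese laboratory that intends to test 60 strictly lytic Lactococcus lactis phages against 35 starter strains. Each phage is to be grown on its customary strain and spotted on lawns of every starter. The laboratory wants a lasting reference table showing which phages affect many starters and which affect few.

Such a table describes particular lysates, and it may change when they are remade on other strains. Among temperate Vibrio anguillarum phages, the strain used for growth can alter the spot range severalfold without any change in the phage genome. Matching restriction-modification annotations in the hosts do not guarantee agreement. Lytic dairy phages might behave differently, so a small pilot should precede regrowing all 60.

Choose one plaque-purified phage that multiplies on two starters and prepare a stock on each. Equalise the titres at 10^8 PFU/mL, spot 10 μL on triplicate lawns of the panel, and score clear, turbid and absent zones separately for each stock. Include dilutions to distinguish plaque formation from mere inhibition, and uninfected host lysates to reveal bacterial inhibitors.

If the profiles diverge, sequence and purify both stocks, retest them, and plan for two hosts across the collection. If they coincide, one of those hosts suffices for that phage. In that case, proceed with the survey, add second hosts wherever they come cheaply, and name the propagation strain in every row.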